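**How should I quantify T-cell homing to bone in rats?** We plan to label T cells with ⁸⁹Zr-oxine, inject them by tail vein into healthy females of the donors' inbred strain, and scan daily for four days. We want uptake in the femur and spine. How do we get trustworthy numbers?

**Best answer.** Rejection is the usual worry, but your donors and recipients are matched.

Look instead at the days during which a durable label must stand in for its carrier. Given time, labels come loose and collect elsewhere. Fluorescent protein from mouse tumours, for instance, gathers on resident lymph node cells and mimics metastasis.

Dying T cells will probably release zirconium, which settles in bone and would exaggerate homing. A killed-cell control can expose this, but leaves your scans contaminated.

Get the loose metal excreted. In mice, deferoxamine removes most of this background, apparently without stripping live cells. Give 50 mg/kg intramuscularly, 30 minutes before the cells and three times daily until the last scan. Pilot that dose in rats, keep a group without chelator, and check that live cells retain their label in the drug. If you switch to ⁶⁸Ga, deferiprone works better.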